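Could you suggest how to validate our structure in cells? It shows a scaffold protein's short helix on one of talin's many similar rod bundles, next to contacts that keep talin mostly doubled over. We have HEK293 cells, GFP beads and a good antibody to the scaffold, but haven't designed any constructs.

Your site sits beside a restraint, and disturbing a restraint can unleash whatever remains. In some infected mice, losing one T cell subset is worse than losing both, possibly because the remaining subset goes unchecked.

For you, the remaining players are the other bundles. They could supply enough binding to make a correct structure look wrong.

Deleting or destabilising your bundle can recover more scaffold than wild type, probably by exposing extra sites, so don't treat intact talin as maximal binding. Begin with short talin fragments: your bundle, other candidates and a predicted non-binder. Test each against the normal scaffold and one with alanines replacing the helix's most buried hydrophobic residues. If the structure holds, your bundle should bind only the normal version.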